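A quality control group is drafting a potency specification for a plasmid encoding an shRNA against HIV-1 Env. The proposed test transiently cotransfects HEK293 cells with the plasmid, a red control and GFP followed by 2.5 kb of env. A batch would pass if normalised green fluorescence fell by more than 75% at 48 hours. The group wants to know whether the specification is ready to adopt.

Question 1. Why might good material fail?

Most anti-Env hairpins in these cells show less knockdown on kilobase-scale inserts than on short ones. The average loss is around 15 percentage points, and red normalisation does not restore it.

Question 2. What should replace the proposed reporter?

Use a 425–650 bp env fragment containing the target site, placed directly after GFP's stop codon. This raises the reading for most hairpins.

Question 3. What must precede adoption?

Reporter and native results occasionally conflict. Confirm the hairpin against the native transcript, then write the specification around the short reporter.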